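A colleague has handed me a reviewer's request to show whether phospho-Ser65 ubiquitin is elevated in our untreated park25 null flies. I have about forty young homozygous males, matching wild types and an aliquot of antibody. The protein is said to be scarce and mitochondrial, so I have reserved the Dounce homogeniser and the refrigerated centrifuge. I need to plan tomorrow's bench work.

On reflection, purifying mitochondria could cost me the very signal I want. In this mutant it sits on swollen, ruptured organelles that probably do not follow healthy ones into the usual pellet, making the genotypes look alike. I will skip the Dounce and bead-beat twelve whole flies per sample straight into 180 µL of ice-cold RIPA with protease and phosphatase inhibitors. Only once the membranes have dissolved will I spin out debris. Then I can run 30 µg per lane and compare the genotypes against total protein.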